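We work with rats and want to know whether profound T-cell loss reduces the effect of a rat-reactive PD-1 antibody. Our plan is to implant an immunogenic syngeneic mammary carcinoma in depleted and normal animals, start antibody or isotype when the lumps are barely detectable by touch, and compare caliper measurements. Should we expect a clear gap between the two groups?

You might see none. In C57BL/6 mice, barely palpable subcutaneous MC38 can respond despite severe lymphopenia, concealing a deficit that shows in advanced tumors after chemoradiotherapy. For rats, that is a risk to test.

Try antibody versus isotype in normal rats across several starting volumes, including 100–200 mm³, since even mouse laboratories disagree about whether larger tumors respond. Compare hosts at the largest responsive volume, moving to something tougher if both benefit equally. Should advanced tumors resist in normal rats, try chemoradiotherapy beforehand, confirm that those rats then benefit from the antibody, and draw conclusions for that combination only.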